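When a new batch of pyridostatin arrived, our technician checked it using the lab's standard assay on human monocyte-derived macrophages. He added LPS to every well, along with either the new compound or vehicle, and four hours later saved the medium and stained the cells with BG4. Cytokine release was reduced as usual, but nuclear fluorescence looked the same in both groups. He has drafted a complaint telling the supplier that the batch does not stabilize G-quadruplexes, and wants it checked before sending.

The complaint should wait, because a good batch could produce exactly this pattern. Macrophages exposed to LPS and pyridostatin together can lose the whole BG4 increase while their cytokines remain suppressed. With LPS in every well, his plate cannot separate that effect from faulty material.

He should repeat the check with LPS left out. One set of cells gets vehicle, and another gets the new batch at the usual concentration for four hours. After quantifying BG4 nucleus by nucleus, he should calculate the treated mean over the vehicle mean for each of three independent cultures. If the ratio reliably exceeds one, the batch shows the expected stabilizing activity.

Reanalysing co-treated cells by flow cytometry or a quadruplex pull-down would not settle the matter, since the increase can disappear in those assays too.

This behavior has been characterized only in a mouse cell line, so he should not assume it explains his human cells. Running his original two conditions next to the new pair will test that. The LPS-free pair should become our routine batch check.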